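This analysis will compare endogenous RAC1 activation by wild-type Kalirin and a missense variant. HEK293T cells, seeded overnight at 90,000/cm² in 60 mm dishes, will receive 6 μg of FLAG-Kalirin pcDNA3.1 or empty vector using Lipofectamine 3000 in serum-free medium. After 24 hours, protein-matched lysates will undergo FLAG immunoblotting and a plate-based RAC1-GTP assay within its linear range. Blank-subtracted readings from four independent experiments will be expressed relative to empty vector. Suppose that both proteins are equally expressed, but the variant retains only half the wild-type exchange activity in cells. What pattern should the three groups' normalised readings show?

The empty-vector reading represents basal endogenous RAC1-GTP and will be set to 1 in each experiment. Kalirin promotes exchange of GDP for GTP on RAC1, so the wild-type protein should raise the reading above this baseline. With matched lysate protein and equal FLAG signals, a smaller rise with the variant can be attributed to lower activity.

Blank subtraction removes assay background but leaves the RAC1-GTP generated by the cells' own exchange factors. Halving Kalirin's activity should therefore roughly halve the increase above empty vector, leaving the total reading at more than half the wild-type value.

Could overexpression activate so much RAC1 that both constructs reach the same ceiling? That would require even the weaker protein to load nearly all the accessible RAC1. GTPase-activating proteins continually return RAC1 to its GDP-bound state, and the twofold difference is assumed to hold inside the cells, so a lower steady-state level is the reasonable expectation. Partial saturation would move the variant somewhat closer to wild type without changing the order. The assay is within its linear range, so it should preserve that difference.

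The two constructs will be compared across the four independent experiments, keeping readings from the same experiment paired. If wild type gives a normalised value of W, the variant should give roughly 1 + (W − 1)/2. For illustration, a wild-type reading of 3 would put the variant near 2.

The expected pattern is therefore empty vector lowest at 1, wild-type Kalirin highest, and the variant roughly midway between them.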